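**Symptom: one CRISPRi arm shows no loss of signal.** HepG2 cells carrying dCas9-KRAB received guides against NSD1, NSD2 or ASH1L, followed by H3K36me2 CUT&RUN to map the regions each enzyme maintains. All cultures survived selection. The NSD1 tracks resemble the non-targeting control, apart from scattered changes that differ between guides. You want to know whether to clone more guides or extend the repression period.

**Likely cause:** There is almost no transcript to repress. HepG2 carries NSD1 mRNA at about 1% of TBP or less. More guides or more time will probably yield only off-target effects and noise, and unchanged tracks do not demonstrate redundancy.

**Diagnosis:** Look up all three targets in two independent control RNA-seq datasets. Divide each gene's value by the protein-coding total, multiply by 1,000,000, and compare with TBP. Values below about 1 part per million are suspect. Then run RT-qPCR and a western blot on your own dCas9-KRAB stock beside a known expressing line. Include a reaction without reverse transcriptase and read the raw Ct values, because percentage repression means little near background. Published NSD1 phenotypes in HepG2 cannot replace this test.

**Remedy:** If NSD1 is undetectable, give its libraries to replicates or independent guides for the expressed enzymes, and map NSD1 in cells that make it. Low RNA does not prove that protein is absent, so retain the arm if a correctly sized band disappears on repression.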